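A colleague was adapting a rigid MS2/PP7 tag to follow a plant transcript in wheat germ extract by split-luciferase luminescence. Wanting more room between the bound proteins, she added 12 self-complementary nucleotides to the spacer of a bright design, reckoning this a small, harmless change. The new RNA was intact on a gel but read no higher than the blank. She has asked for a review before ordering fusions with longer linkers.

The insert pairs with itself, so its 12 nucleotides add only about six helical steps. At 33 degrees each, they turn one hairpin roughly 200 degrees from its working position. That can eliminate luminescence, and longer linkers are unlikely to restore it. She should instead try total additions of 18, 20 and 22 nucleotides, which approach a full turn and should recover some light despite the distance. This explanation is unproven for her scaffold, so she should also check the predicted fold. A rebound at matched RNA amounts would support it.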